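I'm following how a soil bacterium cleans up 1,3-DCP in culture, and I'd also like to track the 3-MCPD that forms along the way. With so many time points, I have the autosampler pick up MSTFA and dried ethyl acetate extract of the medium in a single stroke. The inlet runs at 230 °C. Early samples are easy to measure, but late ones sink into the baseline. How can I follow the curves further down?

Each of your peaks reflects only the alcohol that reacted while MSTFA was present and then reached the column. The reagent boils at about 130 °C, so at 230 °C that opportunity is probably very brief.

I would reset the inlet to 100 °C with one minute splitless, using a deactivated retention gap and propylene carbonate as keeper. Even then, count on losing over half the possible signal. If you can program the inlet, use two minutes splitless while it warms from 60 to 250 °C at 2 °C/s. That can bring yields to around half or better.

The advantage has not held in all labs, so verify it. Silylate a standard completely with an equal volume of MSTFA, sealed at 70 °C for an hour. Then inject quadruplicates at settings spanning 100 °C and calculate yield as area per amount injected relative to that standard. Favor the poorer responder.

Spike both labeled analogues into the medium before extracting, and calibrate under the final conditions. Put blanks after concentrated early samples, because a cool liner can collect residues.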